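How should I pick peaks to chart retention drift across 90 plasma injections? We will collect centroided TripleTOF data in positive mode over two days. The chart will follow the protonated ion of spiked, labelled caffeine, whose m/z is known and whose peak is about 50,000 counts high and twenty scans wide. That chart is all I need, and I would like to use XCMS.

Peak picking applies a minimum signal requirement, and any such minimum undercounts the small members of a population. Counting only visible organoids, for example, misses mammary progenitors that form little clones.

With your instrument, centWave's default prefilter may well discard many weak adducts and fragments. That matters when CAMERA needs them to infer neutral masses. You already know your ion, however, and its retention time is the same whether or not its companions are picked.

Run centWave with the usual `prefilter = c(3, 100)`, which your caffeine peak clears easily, and a peak width suited to your column. Extract its unaligned retention times and plot them against injection order.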